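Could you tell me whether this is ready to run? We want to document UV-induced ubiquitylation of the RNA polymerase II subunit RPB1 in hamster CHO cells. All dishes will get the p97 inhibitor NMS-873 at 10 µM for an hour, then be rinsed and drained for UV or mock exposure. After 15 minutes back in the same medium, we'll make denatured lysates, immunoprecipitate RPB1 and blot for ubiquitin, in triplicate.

Drug in the medium might ordinarily shade cells from UV, but rinsing and draining removes that concern.

I would hold off for another reason, which is that every sample has its turnover blocked before you ask it for a fast response. Cells keep only a limited working stock of a reusable tag. If old tagged proteins can't be processed, the stock dwindles, and fresh tagging can fall by more than the block preserves.

In your dishes, an hour without p97 could leave little ubiquitin for polymerases that stall at lesions. You would underestimate the response, or call it absent, with no drug-free sample to tell you otherwise.

This same pretreatment can strongly suppress UV-induced ubiquitylation of DDB2 in human cells, even as DDB2 builds up on damaged chromatin. MG132 can suppress it too, and the probable explanation for both is depletion of free ubiquitin. Other groups' results are mixed, so treat this as a possibility to check for RPB1.

Make vehicle-treated cells your main experiment, and find their peak with harvests at, say, 5, 15, 30 and 60 minutes. Include nuclease digestion so that you recover the polymerase from chromatin. At the peak, compare vehicle with your pretreatment and with drug added just after UV, giving each a mock-exposed control. Correct the ubiquitin signal for recovered RPB1, then normalize to mock-exposed vehicle. Late dosing is reasonable but unvalidated, so carry it into the triplicates only if it improves on vehicle.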